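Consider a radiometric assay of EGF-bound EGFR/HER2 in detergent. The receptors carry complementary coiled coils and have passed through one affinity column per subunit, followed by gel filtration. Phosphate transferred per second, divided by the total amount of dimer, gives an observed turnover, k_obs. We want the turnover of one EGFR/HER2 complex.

Every active dimer contributes phosphate, and this purification can leave EGFR homodimers (AA) about as abundant as heterodimers (AB). If only these exist and act independently, with heterodimer fraction f, then k_obs = f × k_AB + (1 − f) × k_AA.

An average dimer contains 2 − f EGFR chains and f HER2 chains, so their molar ratio R gives f = 2/(R + 1). Measure R by calibrated fluorescence and k_AA under matched conditions, then solve k_AB = [k_obs − (1 − f) × k_AA]/f.

This mass balance is untested here. Check it by replacing EGFR's dimerization arm, which disrupts AA while sparing heterodimer formation and HER2 phosphorylation, then remeasuring composition and rate.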